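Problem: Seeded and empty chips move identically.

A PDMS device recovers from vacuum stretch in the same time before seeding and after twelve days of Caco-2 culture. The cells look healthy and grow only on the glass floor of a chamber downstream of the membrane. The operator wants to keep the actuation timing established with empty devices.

Recovery traces arise from venting and from whatever materials deform. Mature epithelium attached to the membrane can slow recoil by about half without visibly changing static stretch, making the delay over a stripped chip a measure of integrity. Evidence for that is mixed, so such cultures need checking before and after cell removal.

These cells sit on stationary glass and cannot damp the membrane. Matching traces are therefore expected. Keep the existing timing, and confirm as usual that the membrane returns to rest between cycles.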